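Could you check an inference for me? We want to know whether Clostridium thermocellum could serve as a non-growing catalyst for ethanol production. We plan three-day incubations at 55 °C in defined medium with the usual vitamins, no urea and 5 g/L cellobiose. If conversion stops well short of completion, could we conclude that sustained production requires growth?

Your design cuts part of the diet and assumes that what remains is enough for the job. When a supporting ingredient runs short, a capable organism can look incapable. Nematode larvae, for example, can arrest on modestly diluted heat-killed bacteria while maturing on far thinner live food, probably because heating destroys nutrients they need.

Your cells would have sugar but no urea. Under those conditions they slow after about a day and leave half the cellobiose. The explanation may be that enzymes making pyruvate depend on ammonium. Incomplete conversion therefore couldn't show that growth is required, and you might abandon a usable catalyst.

Put the urea back and restrict sulfur, dropping sodium sulfate and reducing cysteine to 0.01 g/L from 0.1. The cells should double about once. Then see whether products keep rising beyond 24 hours while optical density stays level. For yields and rates, count as fermented only the moles of cellobiose consumed less half the moles of glucose released. Give rates for successive intervals, as they decline even in this medium, particularly at 55 °C.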